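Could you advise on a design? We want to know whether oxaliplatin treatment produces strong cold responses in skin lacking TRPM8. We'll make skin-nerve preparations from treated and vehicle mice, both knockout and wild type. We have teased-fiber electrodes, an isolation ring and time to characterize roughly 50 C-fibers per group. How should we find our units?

You're looking for the extreme of a distribution with few observations. Unless a search favors that extreme, it mostly returns typical members and may return no exceptional ones.

Even untreated knockouts have occasional strong cold responders. Fifty units found by the customary probing can include none, though such fibers can be mechanosensitive, probably because they're so sparse. You could overlook a drug effect on them, or catch one by luck in treated skin and credit the drug with creating it.

Use two searches in all four groups, both from 33–35°C. Cool every mechanically found unit, and calculate prevalence from those alone. Separately, make time to screen at least 100 filaments per group by hovering a 1 cm³ ice cube over the corium. Ring each briskly firing spot, confirm one unit, rewarm, and cool to about 7°C over a minute. Log negative filaments as well, and compare treatments within each search method.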